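**Detecting propionyl-CoA carboxylase when little thioester appears**

In a thermophile's crude extract assayed hot, propionyl-CoA carboxylase can be hard to measure by thioester formation yet still yield labeled free methylmalonate from [¹³C]bicarbonate. Following only methylmalonyl-CoA or succinyl-CoA could therefore lead you to exclude an active pathway. The evidence is thin and qualitative, and applies to propionate-grown *Desulfurella acetivorans* A63 at 55°C.

One possible explanation is rapid thioester hydrolysis. Alternatively, activity may be too weak for direct assays, while GC-MS detects a little acid released during workup.

In general, thioesters hydrolyze, usually faster with heat and alkaline pH, and CoA-based readouts miss the released acid. Dominant hydrolysis shouldn't be assumed, since temperature and the extract's enzymes may change the balance. Even at moderate temperatures, keep incubations short and check recovery before trusting a low or negative result.

**Check recovery**

Spike about 0.1 mM methylmalonyl-CoA into assay mix lacking propionyl-CoA, with and without extract, at assay temperature. Quench cold at 0, 1, 5 and 10 minutes, then measure methylmalonyl-CoA, succinyl-CoA and free CoA by HPLC. Equal loss in both indicates chemical breakdown. If loss depends on extract, identify the products.

**Follow the free acid**

This is a workable qualitative recipe, though its advantage over direct assays isn't established.

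1. Incubate extract at assay temperature (55°C for this organism) in 100 mM Tris-HCl, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of MgCl₂, dithioerythritol and ATP. Include controls lacking ATP or propionyl-CoA.
2. Stop samples at 0, 5 and 10 minutes and dry them under nitrogen at 70°C.
3. Add 50 μL of the silylating reagent MTBSTFA (containing 1% tert-butyldimethylsilyl chloride) and 50 μL anhydrous acetonitrile. Heat at 70°C for 30 minutes.
4. Run GC-MS, using standards to distinguish methylmalonate from its isomer succinate and to correct for natural isotope abundance.
5. Look for labeled methylmalonate that increases with time and requires ATP and propionyl-CoA.

**Choose the readout**

A clear, substrate-dependent thioester peak is enough to show activity, and direct assays work for succinyl-CoA synthetase and CoA-transferases in the same hot extracts. An acid-stable ¹⁴C-bicarbonate fixation assay already counts both thioester and free acid.

Keep direct chromatography if the spike survives and product formation is linear with time and protein. If the spike survives but no product forms, investigate activity and sensitivity. If it becomes mainly succinyl-CoA or succinate, follow those. If it hydrolyzes, or you need more sensitivity, try labeled methylmalonate first.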